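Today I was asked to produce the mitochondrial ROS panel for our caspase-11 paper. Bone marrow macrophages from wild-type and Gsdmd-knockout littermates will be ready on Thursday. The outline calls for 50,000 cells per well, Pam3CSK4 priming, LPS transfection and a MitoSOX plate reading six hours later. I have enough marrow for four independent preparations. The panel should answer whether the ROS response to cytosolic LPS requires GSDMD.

Seeding equally will not give me equal numbers at six hours. Many wild-type cells may have burst by then, whereas the knockouts should mostly remain. If I lose half, the rest could be twice as bright and I would still record a tie.

I therefore want to block rupture without blocking the pores whose effect I am studying. Glycine does that. Its record in this assay is slim and comes from infection, so I have to establish that it protects after LPS transfection.

My layout will have eight groups, crossing genotype, mock or LPS transfection, and absence or presence of 5 mM glycine. I will add blanks and total-lysis wells. Glycine goes in one hour before transfection and stays in every replacement medium, stain, wash and reading buffer for that arm.

At six hours I will first take supernatant for lactate dehydrogenase (LDH), with percent release equal to 100 × (sample − mock)/(fully lysed − mock). This decides whether the plate is interpretable. Wild type with glycine must come down to roughly the knockout value, or I repeat with less LPS or a shorter incubation. Our SYTOX assay is no use here, since open pores admit the dye even without rupture.

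Next come 30 minutes in 2 µM MitoSOX at 37°C, a gentle wash and a reading at 510/580 nm in imaging buffer. After blank subtraction, I will divide each value by the mock of the same genotype and glycine condition. The preparations are my replicates for a two-way ANOVA, and the genotype-by-glycine interaction is the term I care about.

I also need similar cell counts, no glycine effect on mock fluorescence, and a reduced response with 20 µM MitoTEMPO given an hour before LPS. I will photograph some wells, as depolarized mitochondria can lose dye to the nucleus.

If glycine uncovers higher wild-type signal, I can argue that GSDMD contributes, without claiming that it attacks mitochondria directly. A tie with matched LDH would count against a large effect at this endpoint.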